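Does a normal reading mean that a subject was never sensitive? Zebrafish larvae bathed for days in a kinase inhibitor can show normal phosphorylation of the kinase's target, although it fell when dosing began. Feedback that raises the amount of enzyme is a possible reason.

Cultured cells under slight but constant stress from a gene knockout can also give normal blots and transcripts, while a finer assay detects the stress response. They too may have adapted. In both, continued exposure seems to conceal sensitivity.

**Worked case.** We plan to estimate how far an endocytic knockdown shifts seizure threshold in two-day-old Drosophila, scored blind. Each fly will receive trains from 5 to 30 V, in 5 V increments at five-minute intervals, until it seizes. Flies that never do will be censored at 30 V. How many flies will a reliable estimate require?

Every censored value comes from a subject already challenged five times, whose response may have faded. Like the normal blots, it could reflect what exposure has done. Adding flies would then only tighten the interval around an inflated threshold.

Unsuccessful trains can apparently protect flies despite the rests, and to different extents across genotypes, so non-seizers need not have thresholds above 30 V. Budget for four groups, randomising each genotype between the full ladder and one starting comfortably above the typical responder's threshold, such as 20, 25 and 30 V if responders seize near 12 V. Calculate the genotype difference in fraction seizing under each schedule, and subtract one from the other. Twenty flies per group gives this contrast a 95% interval of roughly ±40 percentage points, and eighty gives about ±20. Choose the larger number if moderate effects matter, and censor only if each genotype's fractions agree across schedules.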